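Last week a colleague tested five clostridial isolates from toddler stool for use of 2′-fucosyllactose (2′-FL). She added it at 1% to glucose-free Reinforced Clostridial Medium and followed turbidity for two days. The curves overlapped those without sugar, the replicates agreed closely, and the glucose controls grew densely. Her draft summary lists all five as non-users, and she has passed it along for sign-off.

These entries should read "undetermined". Her broth can mask 2′-FL use, which neither tight replicates nor healthy glucose cultures would reveal. She should repeat the assay with yeast-Casitone medium alongside, keeping all controls and adding a known user, then chromatograph the supernatants beside sterile medium. Sugar loss plus additional growth or fermentation establishes use. Intact sugar in both media, while the known user consumes it, warrants "use not detected". Finding a GH95 fucosidase gene would justify further media mainly if the enzyme looks secreted or a fucosyllactose transporter is present, so she should check both.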